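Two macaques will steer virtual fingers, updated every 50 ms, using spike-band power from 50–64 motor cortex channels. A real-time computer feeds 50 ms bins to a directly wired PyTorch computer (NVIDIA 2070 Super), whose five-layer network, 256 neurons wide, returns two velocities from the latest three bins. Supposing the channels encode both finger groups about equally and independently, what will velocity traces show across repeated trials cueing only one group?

Spike-band power largely reflects the firing of neurons near each electrode. If the two finger groups are encoded independently, they produce distinguishable patterns across the channels, even where individual channels respond to both. With 50–64 channels, a trained network has ample information to map those patterns onto two separate velocities. Its three input bins cover 150 ms of activity, and a network this small should run in roughly a millisecond or a few on that hardware, comfortably within each 50 ms update.

The cued group's trace should therefore show a clear velocity pulse towards the target, beginning after a reaction time, peaking, and returning towards zero as the finger arrives, sometimes with a small correction. The uncued group's velocity should stay near zero, with minor fluctuations from neural noise and adjustments to hold position. Averaging trials with the same target direction will preserve the cued pulse and flatten those fluctuations. Cueing the other group should reverse the roles, with similar peak speeds, in both monkeys.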